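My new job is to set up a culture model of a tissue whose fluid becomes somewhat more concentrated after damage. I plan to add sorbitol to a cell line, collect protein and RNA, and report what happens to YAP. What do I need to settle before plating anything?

The dose matters most. I could borrow 0.4 M from a stress protocol and assume that the tissue sees a fainter version, but that risks getting the sign wrong. In HEK293T cells, that much sorbitol increases inhibitory YAP phosphorylation. In HeLa cells, 20 minutes at 0.1 M, about the rise in a healing mouse colon, decreases it by way of OXSR1. I can't pin the contrast on dose alone, as baseline phosphorylation might account for it.

So I need the tissue's osmolality with and without damage. The difference in mOsm/kg is roughly my sorbitol concentration in mM. If the values were 380 and 300, I would add 80 mM.

Findings vary from lab to lab, so I need to see the direction myself. I'll run my calculated dose beside 0, 0.1, 0.2 and 0.4 M for 20 minutes, fixing cell line, serum and density, and compare phospho-S127 with total YAP. I also want CTGF and CYR61 transcripts, since YAP can enter the nucleus under strong stress despite extra phosphorylation. My report will rest on the calculated dose.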